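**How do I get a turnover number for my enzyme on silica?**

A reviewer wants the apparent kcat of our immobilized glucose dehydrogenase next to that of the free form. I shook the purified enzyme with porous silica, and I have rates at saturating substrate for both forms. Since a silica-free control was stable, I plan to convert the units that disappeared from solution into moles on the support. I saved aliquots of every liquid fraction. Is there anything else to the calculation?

Activity can disappear from a solution without any enzyme leaving it. Shaking with a carrier can inactivate dissolved molecules even though the same shaking without carrier is harmless. Your conversion would count those molecules as bound, inflating the denominator of kcat.

Get the loading from protein instead. Measure the milligrams offered (P₀) and those left in supernatant plus rinses (P₁), against a blank of buffer shaken with silica. Provided the enzyme is nearly pure and nothing precipitated, P₀ − P₁ is the bound mass, and (P₀ − P₁)/P₀ is the yield.

Convert that mass to micromoles of active sites. Divide the whole silica batch's rate, in micromoles per second, by this amount to obtain apparent kcat. Its ratio to the free enzyme's kcat under identical conditions is the effectiveness.

Your original route could roughly double the loading and halve kcat, especially if little binds. That estimate rests on few systems, so check yours by comparing the solution's U/mg before and after loading. A drop larger than replicate error indicates that unbound enzyme was inactivated.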